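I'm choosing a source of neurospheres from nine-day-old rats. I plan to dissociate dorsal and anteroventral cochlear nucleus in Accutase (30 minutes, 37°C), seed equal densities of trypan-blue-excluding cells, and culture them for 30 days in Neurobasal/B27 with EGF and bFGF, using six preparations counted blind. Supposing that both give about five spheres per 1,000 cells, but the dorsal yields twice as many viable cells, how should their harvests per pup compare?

I start with harvest being viable cells per pup multiplied by spheres per cell. If, purely for illustration, the anteroventral nucleus gives 20,000 cells and the dorsal 40,000, I get 100 and 200 spheres.

Could Accutase and a month in growth factors create or select sphere-forming behaviour? They could, which would matter if I were counting progenitors in intact tissue. But I want cultured spheres, and any such effect is already included in the five per 1,000. To cancel the dorsal advantage, its efficiency would have to be half the anteroventral value, which contradicts the supposition.

Could anything run out? EGF and bFGF lose activity over roughly days, against a 30-day culture, so I assume routine feeding. At equal seeding density, the extra dorsal cells go into extra wells, leaving nutrient demand and chances of sphere fusion similar. Crowding would only penalise them if I squeezed each whole preparation into the same volume.

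I therefore expect about twice as many spheres per pup from the dorsal nucleus, provided all the cells are plated. I would choose it for yield, with the advantage coming from more recoverable cells rather than greater sphere-forming ability per cell.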